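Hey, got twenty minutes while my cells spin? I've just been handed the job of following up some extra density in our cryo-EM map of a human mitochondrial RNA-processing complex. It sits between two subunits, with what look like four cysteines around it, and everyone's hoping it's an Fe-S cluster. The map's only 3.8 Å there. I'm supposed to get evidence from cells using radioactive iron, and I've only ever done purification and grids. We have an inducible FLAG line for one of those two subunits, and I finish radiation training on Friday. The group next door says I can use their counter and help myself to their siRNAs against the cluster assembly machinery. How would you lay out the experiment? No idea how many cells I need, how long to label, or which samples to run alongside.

I'd label with 55Fe-transferrin, pull down the FLAG subunit, and ask whether the bound iron drops when you knock down the partner subunit, provided it supplies some of the cysteines. Don't rely on next door's siRNAs. Cells lacking ISCU or NFS1 act iron starved and overload their mitochondria, probably forming aggregates that stick to beads, so counts can rise even with a real cluster. This varies between preparations, so check lysate and background bead counts under knockdown before using them.

Check that next door's instrument is a liquid scintillation counter, since 55Fe is too weak for most gamma counters.

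Start with two 15 cm dishes per sample, roughly 40 million cells if they're HEK293. Transfect with 10 to 20 nM siRNA on days 0 and 3, add label on day 3, induce gently on day 4, and harvest on day 6. Aim for about 1 µCi/mL and 1 µM transferrin, loading it via ferric citrate or NTA in bicarbonate and desalting. Serum iron competes, so use the least serum your cells tolerate.

Run induced cells with control siRNA and partner siRNA, plus the untagged parental line with inducer as background, or better, an unrelated mitochondrial FLAG protein. Pilot just the tagged and background cells first, looking for counts several times background, then do three independent repeats. A ferrochelatase or ACO2 pulldown makes a good positive control.

Wash the cells well, prepare crude mitochondria, and lyse in your usual purification buffer, degassed and without EDTA. Bind to anti-FLAG beads for an hour in the cold, wash four times, and elute with FLAG peptide to leave sticky iron behind. Count 90% for ten minutes and keep 10% for blots. Count some lysate too, and trust the comparison only if iron per mg protein is similar.

Normalize to input protein and blot for bait and other subunits, since a complex that falls apart also loses counts. Ideally, tag a non-ligating subunit later so you can deplete both. Rehearse everything without isotope this week, confirming that the partner is depleted while the cells stay healthy.

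Counts falling toward background support specific iron binding, and losing them in a well-expressed cysteine-to-serine mutant would tie it to your site. Cluster type needs spectroscopy or a better map. If the positive control works but your complex has no counts, consider zinc, which also likes four cysteines. ICP-MS on your purified material measures both metals, and an absorbance shoulder near 420 nm would be a quick, encouraging hint.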